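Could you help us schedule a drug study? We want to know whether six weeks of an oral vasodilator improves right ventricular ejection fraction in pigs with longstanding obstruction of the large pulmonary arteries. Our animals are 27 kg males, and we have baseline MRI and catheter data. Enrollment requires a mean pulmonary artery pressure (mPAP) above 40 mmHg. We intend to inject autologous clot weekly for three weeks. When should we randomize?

Change the induction first, because clot dissolves and few pigs would qualify. Use long silk alone, which forms lasting, fibrin-coated plugs in the main and lobar arteries.

Ventilate on room air at normocapnia. Through a long 6 Fr sheath, forcefully flush in sterile 15 cm strands of size 0 silk, each in its own 10 mL syringe of saline. Expect 15–30 per session, and record pressure through a Y-connector throughout. Treat left, right, then left at weekly intervals, sparing the right cranial lobe.

End the respective sessions when mPAP exceeds 40, 45 and 50 mmHg. Stop earlier for falling cardiac output, mean systemic pressure below 60 mmHg or complete occlusion. Budget for some deaths from acute right ventricular failure.

Randomize four weeks after the last session, once angiography confirms proximal plugs and you have repeated the MRI and catheterization. Expect mPAP around 50 mmHg and ejection fraction around 35%. The evidence is limited, so pilot the induction first. Your conclusions will concern a compensated ventricle rather than overt failure.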